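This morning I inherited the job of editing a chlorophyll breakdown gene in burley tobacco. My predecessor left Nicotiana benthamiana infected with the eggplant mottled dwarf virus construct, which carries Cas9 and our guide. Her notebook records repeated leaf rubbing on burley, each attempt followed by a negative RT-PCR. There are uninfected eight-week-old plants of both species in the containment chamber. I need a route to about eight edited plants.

A graft should get the vector across. My instinct is to put burley on top, where growth draws phloem sap, but tobacco edits about three times better as the rootstock. So I'll keep its lower buds, attach healthy N. benthamiana above, wait seven days, and inoculate the scion. Support for that ratio is sparse, so I'll sequence symptomatic burley side shoots before culturing. If they show 40% indels, I should expect only about 20% edited regenerants, apparently because uninfected cells regenerate better. Eight plants would then take 40 shoots, and I'll grow 55.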